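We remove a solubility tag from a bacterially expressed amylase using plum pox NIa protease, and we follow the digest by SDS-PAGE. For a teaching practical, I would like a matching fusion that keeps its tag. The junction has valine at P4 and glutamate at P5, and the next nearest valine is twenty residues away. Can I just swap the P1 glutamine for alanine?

Best answer: Swapping P1 for alanine is the standard move, though it can leave a site cleavable when P5 is valine. That valine probably becomes P4, and the alanine P1′, for a cut one residue earlier, in which case you would put alanine at P2 too. Your P5 is glutamate, and no other valine is close enough to anchor a cut shifted by one or two residues. Go ahead with your single mutation, and check before class that a digest produces no fragments while the original fusion is cut.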